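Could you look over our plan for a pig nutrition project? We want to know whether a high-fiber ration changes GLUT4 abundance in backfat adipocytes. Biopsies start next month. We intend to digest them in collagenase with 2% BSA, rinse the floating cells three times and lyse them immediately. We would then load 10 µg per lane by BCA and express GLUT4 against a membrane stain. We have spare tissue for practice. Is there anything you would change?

The change that matters most is to remove BSA from every isolation buffer, including the digest. Rinsing does not reliably clear it, and adipocytes have little protein of their own. Just 5 µL of your buffer contains 100 µg of albumin, which both BCA and the stain count as sample.

If albumin is a fraction f of measured protein, the cellular load is the nominal load × (1 − f). At f = 0.5, GLUT4 would appear half as abundant as it is. Antibodies can also stick to albumin at 60–65 kDa, giving a band easily confused with GLUT4 near 54 kDa.

1. Make a pH 7.4 buffer of 127 mM NaCl, 12.3 mM sodium phosphate, 5.07 mM KCl, 1.36 mM CaCl₂, 1.27 mM MgSO₄, 5 mM glucose and 50 µg/mL gentamicin. Add 0.05% collagenase I.
2. Shake minced backfat in it for 45–60 minutes at 37°C, then pass it through 250 µm nylon.
3. Give the floating cells three washes in DPBS containing 5 mM glucose and 50 µg/mL gentamicin.
4. Mix two volumes of cells with one of 1% SDS plus protease inhibitors. Spin for 10 minutes at 14,000 × g and recover the aqueous layer without lipid.
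5. Run about 10 µg per lane, and image total protein straight after transfer.
6. Check linearity across 2.5–20 µg. For each lane, (signal ÷ summed signal) ÷ (load ÷ summed load) should be near 1. Tight replicates are insufficient because saturated signals also agree closely.

Evidence that yield holds up without BSA is thin, so prepare halves of a practice biopsy with and without it. Compare yields, inspect the stain near 60 kDa and probe for BSA. Distrust any GLUT4 band that follows albumin.

If BSA proves indispensable, wash thoroughly and validate a cellular reference, trying actin first, although this cannot remove a false band. Validate albumin-free cells separately before any culture or functional work.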